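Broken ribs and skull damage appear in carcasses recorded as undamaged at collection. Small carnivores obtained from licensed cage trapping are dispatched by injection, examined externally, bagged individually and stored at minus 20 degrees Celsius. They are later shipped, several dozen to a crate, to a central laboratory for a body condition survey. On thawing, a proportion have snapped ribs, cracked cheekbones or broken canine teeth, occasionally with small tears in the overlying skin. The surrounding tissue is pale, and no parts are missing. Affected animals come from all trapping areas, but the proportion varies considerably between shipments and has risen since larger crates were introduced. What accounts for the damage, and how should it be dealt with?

The damage almost certainly occurs after death, when rigid, frozen carcasses are knocked together or crushed in transit. Pale tissue indicates that there was no circulation when the bones broke, and the absence of missing parts argues against scavenging. Variation between shipments and the rise with larger crates both point to packing and handling.

Broken canines are the one partial exception, since animals also bite cage mesh and this is easily missed at collection. Trap damage tends to come with bruised gums or metal marks, whereas a tooth broken in transit has a clean surface and the fragment is often still in the bag.

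Return to smaller crates or add rigid dividers, pad each carcass, and fill any gaps so that nothing shifts. Keep loads frozen, and never drop carcasses or prise them apart. To confirm the cause, radiograph a batch before and after shipping, split between old and new packing. Fractures already present before shipping would direct attention to freezer handling or collection.

Record the lesions as postmortem artefacts, with the shipment number, and exclude them from trap injury statistics. Any with surrounding haemorrhage or healing should be assessed separately. The animals can stay in the survey because mass and fat scores should be largely unaffected, but omit measurements taken across broken bones.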